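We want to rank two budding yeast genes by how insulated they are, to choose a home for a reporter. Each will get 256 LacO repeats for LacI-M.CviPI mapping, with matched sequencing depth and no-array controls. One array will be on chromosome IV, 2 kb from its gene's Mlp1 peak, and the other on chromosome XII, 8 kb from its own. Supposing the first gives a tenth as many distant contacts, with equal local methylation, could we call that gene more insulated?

Unequal coverage is the usual objection to comparing counts, but you are matching depth.

The difficulty is that your two probes are moored on different lengths of line. Anything that logs encounters will probably log fewer when it has less room to roam, however crowded its surroundings are.

Your moorings are the pore attachments marked by Mlp1, and the lines are 2 kb and 8 kb long. The bias therefore runs in exactly the direction you are imagining. You could choose a supposedly secluded home for the reporter that has just as many neighbours as the alternative. Equal local methylation wouldn't help, because local signal holds up at either spacing.

So you couldn't draw that conclusion. In this assay, placement within about 3 kb of a pore site can by itself cut distant contacts tenfold relative to placement at 6–9 kb. Rebuild the chromosome IV strain with its array about 8 kb from the peak, with no other peak closer on either side, and quote both distances with the counts. If the gap closes, placement is the likely explanation. If it persists at matched spacing, you have grounds to say that the first gene has fewer partners.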